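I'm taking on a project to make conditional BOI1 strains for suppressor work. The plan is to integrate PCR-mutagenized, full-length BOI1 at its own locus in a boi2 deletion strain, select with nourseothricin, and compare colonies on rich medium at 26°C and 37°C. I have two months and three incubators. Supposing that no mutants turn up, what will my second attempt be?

The tempting answer is more heat, which presumes that the defect deepens with every degree. Yet a stimulus that harms one part of a cell can also mobilise something that protects it, and the net effect can reverse partway up the scale.

For Boi1, that protection might be the extra PI(4,5)P2 present at 37°C, supporting a PH domain that binds it poorly. I could be looking straight at conditional mutants, scoring them as normal, and concluding that the gene won't yield any.

Full-length boi1 alleles are known to fail at 35°C and recover at 37°C, so my next screen belongs at 35°C. I must also change the construct, which no reasoning about heat would tell me. These alleles have been obtained on centromeric plasmids but not by integration, perhaps because plasmids express slightly more protein. I'll delete both chromosomal genes under cover of a BOI1 URA3 plasmid, introduce a centromeric library, and remove the cover on 5-FOA at 26°C. Then I'll replicate roughly 15,000 colonies to 26°C, 35°C and 37°C, and after two days keep those that fail only when warmed, letting 35°C decide.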